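A lysis assay is meant to reveal which bacterial strain digests itself faster. In plain buffer at 30 °C, both may change too little to tell. At 37 °C a gap can open, though its mechanism is unconfirmed.

A sodium current assay can likewise miss a peptide that dislodges channels from their anchor. Its effect appears only in sensitized neurons, probably because their extra channels need anchoring. Both tests require some demand on the system.

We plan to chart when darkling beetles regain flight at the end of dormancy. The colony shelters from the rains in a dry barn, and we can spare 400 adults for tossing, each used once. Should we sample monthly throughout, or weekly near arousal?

Either schedule trusts negatives from undemanding conditions, where real capacities stay hidden.

| Part | Bacteria | Neurons | Beetles |
|---|---|---|---|
| Weak test | Cool buffer | Rest | Tossing |
| Missed | Strain difference | Peptide effect | Flight ability |
| Challenge | Warmth | Sensitization | Wetness |

Dormant darkling beetles that can fly may ignore tossing, probably for lack of motivation. Weekly sampling could precisely date the "return" of something never lost.

Change the test before scheduling. Half cover an earthen tile with water, clear of its tray's walls, so that these dryness-seeking beetles must fly to leave. Pilot it on dormant adults and fix a cutoff beyond the slowest takeoff. Then test about 20 monthly until after arousal, keeping water level and time of day constant. Add weekly samples only if the tile results suggest a transition.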